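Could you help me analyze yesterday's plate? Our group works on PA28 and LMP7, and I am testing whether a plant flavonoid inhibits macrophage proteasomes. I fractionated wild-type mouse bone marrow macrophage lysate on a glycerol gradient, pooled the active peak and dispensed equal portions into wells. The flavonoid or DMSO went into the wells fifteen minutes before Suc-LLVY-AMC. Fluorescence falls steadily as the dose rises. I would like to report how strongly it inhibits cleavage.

An ordinary dose-response analysis will answer this.

This substrate becomes misleading when it is used to decide whether cells have lost PA28 or LMP7. Gradient activity can hardly change without PA28, and cells lacking LMP7 assemble cores with β5. Different groups get mixed results for that replacement, so if you later ask about depletion in treated cells, blot for both proteins and check your preparation with knockouts.

You added the compound to portions of one pool after fractionation. Every well began with the same particles, and no cells were present to build different ones. Cleavage is also the very thing you want to measure, so go ahead as follows.

1. Prepare a dilution series in triplicate, keeping DMSO, glycerol, ATP and magnesium equal across wells. Retain your fifteen-minute preincubation.
2. Include wells without proteasomes at every dose, plus a control with a proteasome inhibitor such as epoxomicin to confirm the source of the signal.
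3. Add 100 μM substrate and follow fluorescence for 30 minutes at 37°C. Take slopes from the linear portion.
4. Read a fixed amount of free AMC at each dose. Flavonoids can absorb light or quench fluorescence, so correct the slopes for any signal loss.
5. Subtract the matching blanks and calculate percent activity as 100 × treated slope ÷ DMSO slope.
6. Fit percent activity against log concentration with a four-parameter logistic curve. Quote an IC50 only if your doses adequately span the transition.
7. Repeat with independently prepared pools and report the variation among their estimates.

If the decline survives the optical correction, you can report inhibition of Suc-LLVY-AMC cleavage in the pooled proteasome fraction. State the substrate concentration and preincubation time beside the IC50, since both can affect it.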